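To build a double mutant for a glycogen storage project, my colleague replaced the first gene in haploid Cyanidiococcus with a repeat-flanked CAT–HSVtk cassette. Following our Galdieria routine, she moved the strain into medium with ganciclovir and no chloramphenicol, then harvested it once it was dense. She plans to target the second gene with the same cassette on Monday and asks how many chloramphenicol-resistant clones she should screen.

Postpone that transformation, because her culture is probably still chloramphenicol resistant, leaving no selection for the second edit. Ganciclovir's effectiveness in Galdieria does not carry over to Cyanidiococcus, where it inhibits marker-bearing cells only slightly.

She should repeat the removal using 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) in MA lacking chloramphenicol. These conditions derive from one background, so she should check against untreated controls that most mutant cells die by day 7 while treated wild type lives. Recombinants should emerge around day 21. Only a chloramphenicol-sensitive clone with PCR-confirmed excision should receive the second construct.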